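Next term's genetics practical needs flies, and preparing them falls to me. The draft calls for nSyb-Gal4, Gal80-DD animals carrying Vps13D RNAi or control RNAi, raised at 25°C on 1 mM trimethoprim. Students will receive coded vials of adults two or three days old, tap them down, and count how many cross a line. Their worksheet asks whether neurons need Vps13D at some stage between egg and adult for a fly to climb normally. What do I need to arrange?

The thing I remember about this system is that trimethoprim at 25°C doesn't keep the RNAi off. Larval motoneurons already have faulty mitophagy, and the adults climb badly from the day they emerge. That misleads anyone who wants to call the defect adult degeneration, and they need to rear on the drug at 18°C and look for defects before induction.

The worksheet says "at some stage between egg and adult," however. Developmental knockdown is a valid part of that answer, so the draft is right. It gets the flies through the pupal stage, where they would otherwise die, and delivers an obvious phenotype in young adults. Here is what I'll do.

1. I'll prepare food containing 1 mM trimethoprim, using one batch for both genotypes so that diet can't explain a difference.

2. About thirteen days before class, I'll cross virgin females carrying the driver and Gal80-DD to males of each RNAi line. Extra crosses on the neighboring days will cover variation in emergence.

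3. I'll keep all the vials at 25°C and clear the parents after two days to limit crowding.

4. I'll collect adults daily, select the correct genotype, and match the groups for age and sex. The knockdown flies survive only about a week, so each class needs its own fresh collection.

5. I'll sort ten flies into each coded vial at least a day ahead, giving them time to recover from anesthesia.

6. Students will transfer the flies to empty tubes, let them settle, tap them down, and count those above a 5 cm line after ten seconds. They'll average three runs per tube, with rests between runs.

7. We'll reveal the codes and compare genotypes, treating each vial as one replicate. Poorer climbing in the knockdown group will answer the worksheet's question with a yes.

I'll book the 25°C incubator and order the food as drafted.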